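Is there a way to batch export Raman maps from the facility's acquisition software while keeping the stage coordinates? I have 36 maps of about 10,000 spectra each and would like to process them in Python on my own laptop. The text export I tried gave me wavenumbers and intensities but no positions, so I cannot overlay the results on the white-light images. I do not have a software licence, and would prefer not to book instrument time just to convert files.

Your best bet is to copy the native map files and read them directly in Python, since they normally retain the coordinates and need no licence. The reader depends on the format:

- For Renishaw .wdf, use renishawWiRE or RosettaSciIO.
- For Horiba, RosettaSciIO reads LabSpec XML, so ask staff to export that.
- For WITec, try the WITio MATLAB toolbox and save .mat files for SciPy.

Loop over the folder, saving spectra, wavenumbers and positions together. Copy the white-light images with their scale and origin too.

Failing that, rebuild coordinates for your text exports from each map's origin, step size and dimensions. Check one overlay against a recognisable feature first, because flipped axes and serpentine scans are easy to miss.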